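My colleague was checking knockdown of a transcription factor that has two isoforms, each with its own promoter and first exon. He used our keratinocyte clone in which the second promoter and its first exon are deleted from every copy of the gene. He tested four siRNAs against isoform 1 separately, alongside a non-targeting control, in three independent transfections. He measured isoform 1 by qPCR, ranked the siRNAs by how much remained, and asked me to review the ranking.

His approach is sound. When cells express several isoforms, an siRNA against one often pushes the others up or down, so each needs measuring for every siRNA. This clone cannot make isoform 2, because its promoter and first exon are gone. There is no sibling to shift and no ratio to skew. He should calculate the remaining isoform 1 as 2^(−ΔΔCt) against the non-targeting control, confirm that the transfections agree, and take the strongest siRNAs forward as planned.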